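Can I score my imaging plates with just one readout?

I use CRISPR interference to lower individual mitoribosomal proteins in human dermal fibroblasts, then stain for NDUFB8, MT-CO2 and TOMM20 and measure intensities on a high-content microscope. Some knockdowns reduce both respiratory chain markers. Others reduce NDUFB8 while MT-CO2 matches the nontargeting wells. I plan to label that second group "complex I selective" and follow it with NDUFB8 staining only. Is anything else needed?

**Top answer:** Yes, that group needs independent tests of complex IV. Mitoribosome-defective fibroblasts can retain their usual amount of MT-CO2 and still be short of working enzyme. A microscope reports that retained protein just as a western does, and imaging more cells will not solve the problem.

Stain parallel wells for COX4, which is nuclear-encoded but can decline when MT-CO2 does not. Keep TOMM20 as your mitochondrial mask, and never use COX4 for masking or normalization. Most importantly, expand those knockdowns and measure complex I and IV activities against several nontargeting cultures.

Then assign your labels. Complex IV is deficient if its activity lies below your reference range, and its abundance is reduced if either stain is reproducibly low. Reserve "unaffected" for cultures in which activity and several subunits are normal. Wells supported only by MT-CO2 belong under "undetermined," and you should not rank them as milder hits.

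The supporting observations come from a small number of inherited disorders, so the miss rate in knockdowns is unknown. COX4 may miss defects too, and your activity measurements will show which stain you can trust for follow-up.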